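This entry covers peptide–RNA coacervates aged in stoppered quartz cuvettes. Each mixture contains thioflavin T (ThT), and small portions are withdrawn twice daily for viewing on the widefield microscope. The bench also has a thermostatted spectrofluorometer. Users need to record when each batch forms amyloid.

1. Read the cuvette's fluorescence every 15 minutes from mixing (excitation 440 nm, emission 485 nm), because coacervates can keep their shape and apparent brightness while amyloid forms.
2. Resuspend identically before readings, so that the beam samples the whole mixture.
3. Subtract an RNA-plus-dye blank, since RNA contributes signal.
4. Log the time halfway up the rise from fresh signal to plateau, which discounts the initial glow.
5. Confirm new, unbranched fibrils by electron microscopy, because fluorescence alone is ambiguous.
6. Never make brighter droplets a requirement, or converted batches may go unrecorded.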